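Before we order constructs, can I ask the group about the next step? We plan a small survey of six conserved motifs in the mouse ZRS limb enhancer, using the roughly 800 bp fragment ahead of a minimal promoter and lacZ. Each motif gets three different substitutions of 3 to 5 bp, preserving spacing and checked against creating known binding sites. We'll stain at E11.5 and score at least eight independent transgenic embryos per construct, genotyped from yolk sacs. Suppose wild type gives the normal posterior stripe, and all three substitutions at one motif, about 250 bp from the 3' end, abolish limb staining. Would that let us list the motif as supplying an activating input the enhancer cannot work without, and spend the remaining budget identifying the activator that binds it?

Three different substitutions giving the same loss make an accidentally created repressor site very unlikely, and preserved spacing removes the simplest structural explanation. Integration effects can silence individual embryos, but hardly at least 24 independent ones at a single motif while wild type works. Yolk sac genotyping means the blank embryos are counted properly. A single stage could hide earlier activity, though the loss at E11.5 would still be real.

Would the motif still be needed if its neighbors were gone? Suppose its job is to offset a repressor bound next door. Every substitution would leave that repressor unopposed and erase the stripe, yet the remaining enhancer might work with both sites removed. Proteins assembling wrongly around the mutated site might likewise shut down an otherwise competent remainder. An indispensable activator predicts something different, because staining should then stay absent when the whole neighborhood goes.

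I cannot tell from the substitutions which of these holds, but the motif's position makes the test easy. It lies about 250 bp from the 3' end, so trimming roughly 300 bp removes it with its flanks and leaves about 500 bp with internal spacing intact. Deleting only the motif would keep the neighbors and the ambiguity.

I would hold the activator budget and run that truncation alongside wild type, with at least eight independent transgenics each. If the posterior stripe survives, the input is not indispensable in this reporter, though that would not settle its role at the native locus. If staining disappears, activation becomes a reasonable working model, allowing for the other sequence lost, and I would start the search. Until then, I would list the motif only as a site where substitutions abolish reporter activity.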